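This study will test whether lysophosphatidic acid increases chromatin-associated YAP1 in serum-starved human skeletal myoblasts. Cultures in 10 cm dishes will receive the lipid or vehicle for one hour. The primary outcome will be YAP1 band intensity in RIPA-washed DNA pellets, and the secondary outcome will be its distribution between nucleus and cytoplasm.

YAP1 does not stay in the DNA pellet when human muscle cells are extracted with RIPA, so an unprotected preparation could conceal a real increase. The primary analysis will therefore use only cultures crosslinked before lysis, which preserves the pellet signal.

Rinsed, intact cells will be incubated at room temperature for 30 minutes in 6 mL PBS with 1 mM DSP, followed by 15 minutes with 180 µL of 1 M Tris pH 8.0. Washed pellets will be sonicated and reduced in DTT sample buffer. We will load equal cell equivalents and calculate the treated-to-vehicle ratio within each replicate. Controls lacking DSP will be reported separately. As DSP may retain unbound protein, any statement about binding will await mock-controlled nuclease digestion and ChIP-qPCR.

The secondary outcome will come from standard fractionation, which tracks nuclear YAP1 in several cell types. Findings are not uniform between laboratories, so matched cultures will undergo immunofluorescence. If staining is nuclear but the blot is largely soluble, we will try DSP first. Where the two agree, we will accept the fractions.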